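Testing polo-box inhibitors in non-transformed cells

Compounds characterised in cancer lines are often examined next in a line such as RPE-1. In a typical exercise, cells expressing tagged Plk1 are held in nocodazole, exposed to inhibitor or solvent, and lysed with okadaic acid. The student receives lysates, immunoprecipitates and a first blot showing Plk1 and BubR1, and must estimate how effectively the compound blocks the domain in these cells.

A quick calculation from BubR1 could turn a true 50% block into 75%. Cdk1-primed partners can lose about half their recovery indirectly, even with nocodazole and okadaic acid, probably because Plk1 sustains Cdk1 activity.

Probe instead for Plk1-primed PBIP1/CENP-U. With R defined as phosphorylated PBIP1 over precipitated Plk1, apparent inhibition equals 1 − R(inhibitor)/R(solvent). Verify that the lysates retain the phosphorylated species. In parallel, use an inhibitor-resistant bait that still binds docking sites, so that any decline exposes indirect or off-target loss. Reports conflict, so establish how both partners behave on this control in your own line.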